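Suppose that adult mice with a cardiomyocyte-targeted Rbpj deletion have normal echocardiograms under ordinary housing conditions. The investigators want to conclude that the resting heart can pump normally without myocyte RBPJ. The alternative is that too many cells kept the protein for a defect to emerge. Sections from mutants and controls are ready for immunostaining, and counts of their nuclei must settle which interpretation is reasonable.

The usual approach equates unstained nuclei with deleted nuclei, but a nucleus also stays blank when the antibody misses its protein.

Let L be the fraction of myocyte nuclei that lost RBPJ, and let d be the probability that a nucleus retaining it stains. Assuming negligible background and equal d across genotypes, the positive fractions are C = d in controls and K = (1 − L)d in mutants. Dividing gives L = 1 − K/C.

The antibody largely determines d. Clone T6709 appears to report Notch-activated RBPJ, so d approaches zero in unstressed adult heart. The unstained fraction, 1 − K, then approaches one whatever L is, and a failed deletion could pass as proof that RBPJ is dispensable. Normalizing cannot help, because K/C becomes noise divided by noise.

Make d large by choosing a total-RBPJ antibody, such as Cell Signaling's rabbit D10A4, and calculate L before interpreting the echocardiograms. Results elsewhere are inconsistent, so measure C with each clone yourself and confirm that mutant non-myocytes still stain.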